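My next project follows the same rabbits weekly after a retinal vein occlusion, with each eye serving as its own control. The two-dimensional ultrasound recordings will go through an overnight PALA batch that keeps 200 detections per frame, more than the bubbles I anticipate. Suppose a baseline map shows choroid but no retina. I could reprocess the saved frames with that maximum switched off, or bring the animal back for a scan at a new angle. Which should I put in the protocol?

The usual move is to rescan, but that sends new data through the same cap, which can erase rabbit retinal vessels even when it exceeds my expected count. Using each eye as its own control won't rescue a layer lost at every visit.

I'll reprocess first, altering only the cap and saving the per-frame counts. If coherent vessels rise above the vitreous background, I have a processing loss. Only if they stay absent will I pursue filters, angle, sensitivity and real perfusion.

I can't plot recovery from uncapped PALA, because its false localizations prevent reliable measurement. I need the full eye pipeline, whose clean separation of retina and choroid belongs to the package as a whole. That means acquiring at 15.625 MHz and 1,000 frames per second, followed by phase correlation registration, adaptive-cutoff singular value decomposition over 800 frames, and a 50 Hz high-pass filter. Next come subtraction of the vitreous intensity's standard deviation from all the data, separation by flow direction, and localization with a 3 × 3 pixel Gaussian kernel. Kuhn-Munkres linking finishes it, with a minimum of 10 consecutive frames per track. I'll apply that unchanged to every visit.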